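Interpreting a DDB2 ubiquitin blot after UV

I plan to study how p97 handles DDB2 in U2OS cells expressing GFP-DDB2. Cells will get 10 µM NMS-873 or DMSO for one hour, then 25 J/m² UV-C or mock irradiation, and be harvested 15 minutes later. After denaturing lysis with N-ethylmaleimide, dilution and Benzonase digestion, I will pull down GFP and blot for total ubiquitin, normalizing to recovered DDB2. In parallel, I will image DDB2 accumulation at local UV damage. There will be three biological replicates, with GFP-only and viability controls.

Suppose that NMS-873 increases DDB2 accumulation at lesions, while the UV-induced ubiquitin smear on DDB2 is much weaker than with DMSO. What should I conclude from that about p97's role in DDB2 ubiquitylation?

If p97 simply extracts ubiquitylated DDB2 from lesions, inhibiting it should leave more DDB2 there and more ubiquitin on it. A weaker smear makes it tempting to conclude that p97 also promotes the ubiquitylation, but the drug acts on far more than DDB2.

During your hour of pretreatment, p97 substrates throughout the cell, including those at the ER, accumulate with their chains attached. That ubiquitin would normally be released and reused. As it becomes tied up, the free pool can fall, and the nucleus can lose ubiquitin to conjugates elsewhere. By the time you irradiate, CRL4-DDB2 may be fully functional but short of ubiquitin for its burst of activity, though results differ between labs on whether p97 inhibition suppresses stimulus-induced ubiquitylation. DDB2 would still bind lesions, and would linger both because it is poorly tagged and because extraction is blocked. That would explain both observations without any direct role for p97 in the ligase reaction.

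The usual sample losses fit less well. Denaturing lysis with N-ethylmaleimide should stop chains being removed in the tube, and denaturation plus Benzonase should keep lesion-bound DDB2 out of the discarded pellet. Denaturation also strips away ubiquitylated partners such as XPC. Normalizing to recovered DDB2 covers unequal pulldown, and your viability control addresses gross toxicity. Very long conjugates could transfer poorly, though I would then expect some signal shifted toward the well. None of these controls reports on ubiquitin supply, and three replicates would reproduce a shortage faithfully.

I would conclude only that NMS-873 pretreatment reduces detectable UV-induced DDB2 ubiquitylation while increasing its accumulation at damage. I am confident that this does not establish a direct requirement for p97. Ubiquitin depletion is my leading explanation, though I am only moderately sure it would be severe enough after one hour.

Before claiming more, blot your existing inputs for free ubiquitin and for ubiquitylated H2A, which tends to fall when nuclear ubiquitin runs short. If they drop with NMS-873 in the mock-irradiated samples, the shortage preceded the damage, and the smear cannot tell you about a specific role for p97. If both hold steady, a more direct effect becomes worth pursuing.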